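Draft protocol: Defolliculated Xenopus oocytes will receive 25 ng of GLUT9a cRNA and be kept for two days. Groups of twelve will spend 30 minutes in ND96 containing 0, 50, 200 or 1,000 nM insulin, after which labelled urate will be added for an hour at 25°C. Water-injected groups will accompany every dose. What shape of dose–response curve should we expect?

Comments: Native urate uptake need not worry you, because the water-injected groups let you subtract it at each dose. Notice instead that you supply only the transporter, while the host supplies everything that connects it to the hormone. A medium that keeps cells healthy may still leave that connection weak, and then even a generous dose achieves little.

Here the connection starts at the oocyte's insulin receptor, and the 2 mM K⁺ in ND96 is enough to hide its effect, probably by limiting signalling. Expect an almost horizontal line, inviting the conclusion that GLUT9a ignores insulin. In K⁺-free medium, stimulation appears by 50 nM and reaches about threefold at 1 μM. Please revise as follows.

1. Replace the KCl with NaCl, giving 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4.
2. After expression, rinse into this medium and use it throughout pretreatment and uptake.
3. Run ND96 alongside, with separate untreated and water-injected controls.
4. Report stimulated uptake both divided by and minus basal uptake, after subtracting background, because the buffers may give different baselines.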